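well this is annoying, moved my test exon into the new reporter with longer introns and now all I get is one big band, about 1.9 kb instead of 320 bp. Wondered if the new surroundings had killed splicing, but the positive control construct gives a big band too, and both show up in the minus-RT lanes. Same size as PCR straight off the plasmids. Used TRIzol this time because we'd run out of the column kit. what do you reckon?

That's almost certainly plasmid DNA carried over into your RNA. A plasmid-sized band without RT means a DNA template, and TRIzol readily lets transfected plasmid through. You can't judge splicing from this gel yet.

- Treat the RNA you already have with TURBO DNase or similar, using about 2 units for up to 5 µg in 50 µl at 37°C for 30 minutes. Add fresh enzyme and repeat, since plasmid is stubborn.
- Remove the DNase with inactivation reagent or re-extraction, then make fresh cDNA with oligo(dT).
- Run about 25 to 28 cycles with a 20 to 30 second extension to favour the short product. Include minus-RT and water controls, as a band in water would mean contaminated reagents.

You want empty minus-RT lanes and the spliced band back in your positive control. If that band is still missing, amplify a housekeeping transcript and an old cDNA that worked. Housekeeping failure points to the RNA or RT, so try an ethanol reprecipitation to remove phenol. If both work, check transfection and reporter expression. Only suspect the new introns if the big band persists in plus-RT alone.

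Next time, stay well clear of the interphase and transfect less plasmid. A primer spanning the vector's transcribed exon junction can suppress DNA signal, but it will bias which isoforms you see.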